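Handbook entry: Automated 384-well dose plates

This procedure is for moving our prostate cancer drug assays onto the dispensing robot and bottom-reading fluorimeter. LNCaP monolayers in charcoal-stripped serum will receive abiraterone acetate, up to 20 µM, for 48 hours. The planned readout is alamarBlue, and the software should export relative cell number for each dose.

1. Base the export on PicoGreen DNA. Under this treatment, alamarBlue fluorescence climbs with dose while DNA and ATP hold steady or dip, so the software would report growth that never occurred.
2. Dispense a twin plate for CellTiter-Glo. This ATP cross-check also avoids the false rise, and each assay lyses its wells.
3. Read alamarBlue in vehicle and top-dose wells before lysing them for DNA. Cell-free wells cannot replace this step, because abiraterone acetate leaves their fluorescence unchanged.
4. Subtract backgrounds and calculate (treated/vehicle fluorescence) ÷ (treated/vehicle DNA). Values above one reveal extra signal per unit of DNA.
5. Count cells in spare wells, since DNA and ATP have yet to be verified against counts in these conditions.

Why does the signal climb? Nobody knows for certain. The drug does not reduce the dye by itself. Treated cells might reduce more of it through cytoplasmic reductases, but that is a hypothesis.

Set the robot's workflow to report DNA, and allow alamarBlue only for conditions where the two track together.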